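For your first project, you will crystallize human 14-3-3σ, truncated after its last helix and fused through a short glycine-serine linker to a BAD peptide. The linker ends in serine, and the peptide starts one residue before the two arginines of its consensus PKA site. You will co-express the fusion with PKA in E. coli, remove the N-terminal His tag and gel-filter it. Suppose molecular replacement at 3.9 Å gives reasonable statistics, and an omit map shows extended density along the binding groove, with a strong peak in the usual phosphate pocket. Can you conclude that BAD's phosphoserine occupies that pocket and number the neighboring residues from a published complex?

An omit map makes model bias an unlikely explanation for the density, so I accept that something extended lies in the groove. At 3.9 Å, though, I can barely distinguish side chains, and the sequence assignment would come almost entirely from the published complex. I need to ask whether this fusion is equivalent to it.

A defined synthetic phosphopeptide has one known phosphate and has to bind on its own merits. My peptide is tethered at high effective concentration, so even a poor ligand could fill the groove. An unphosphorylated segment beside a sulfate or phosphate ion could then mimic the expected density. That depends on the crystallization solution, which I haven't been given, and efficient phosphorylation of a consensus site makes it the less likely reading.

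The fusion also introduces serines and exposes them to PKA throughout expression. The junction reads Ser-X-Arg-Arg-X-Ser, putting the last linker serine only five residues before the intended one. Its arginines lie on the wrong side for normal PKA recognition, so BAD's serine is clearly the preferred substrate. But prolonged co-expression can phosphorylate weak sites in flexible segments, and binding in the groove could shelter such a phosphate once it formed.

Nor would the better substrate necessarily be the bound one. With the protein truncated after its last helix and a short linker, reach could favor one register over another. A linker phosphoserine in the pocket would still give a strong peak with extended density on either side, while shifting my numbering by five residues. Neither gel filtration nor reasonable refinement statistics would expose that.

BAD's phosphoserine is the likeliest occupant, but the risk of a wrong register is real enough that I would not yet number the residues. I would leave the peptide as an unassigned backbone and establish the phosphate count and positions by intact and tandem mass spectrometry, covering the junction. If only the BAD serine is modified in that segment, the published register becomes a reasonable assignment. If the linker is modified too, I would recrystallize with a serine-free linker.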